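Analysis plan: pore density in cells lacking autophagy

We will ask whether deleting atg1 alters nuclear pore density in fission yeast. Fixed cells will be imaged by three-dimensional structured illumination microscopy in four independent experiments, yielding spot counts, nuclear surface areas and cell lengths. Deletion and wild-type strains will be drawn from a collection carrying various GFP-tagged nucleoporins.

Pore counts obtained this way differ reproducibly according to which nucleoporin a strain has tagged. Choosing strains by availability could therefore create an apparent deletion effect. Both genotypes will carry Nup44-GFP, and both will appear in every experiment.

We will analyse stage-matched cells under one set of detection parameters. The outcome will be count per nuclear surface area, divided by the concurrent wild-type mean and shown for each replicate. Because closely packed pores are undercounted, total nuclear fluorescence per surface area from unreconstructed images will accompany it. A decrease confined to counts will not be interpreted as pore loss.

The reason for the marker dependence is an open question. It shows no evident relation to brightness or subcomplex. Tags might reveal the same pores differently, tagged strains might differ in actual pore number or clustering, and batches might play a part. None of these possibilities changes the design, since each calls for a matched control processed alongside the mutant.

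An offset may not be equal in both genotypes, so we will repeat any central finding with Nup40-GFP and its own wild type.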